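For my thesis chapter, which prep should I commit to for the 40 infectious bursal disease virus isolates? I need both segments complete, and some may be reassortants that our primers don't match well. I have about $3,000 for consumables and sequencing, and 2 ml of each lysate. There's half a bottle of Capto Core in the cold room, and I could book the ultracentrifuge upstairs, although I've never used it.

Commit to Capto Core cleanup followed by sequence-independent single-primer amplification (SISPA). It avoids primer mismatches and should fit your budget, at roughly $50 per isolate plus a small shared run, though get quotes first.

1. Pilot four isolates, including a weak one, and a blank. Use 0.5 ml each and keep the rest frozen.
2. Clarify, digest with Benzonase and 2 mM magnesium for an hour at 37°C, then mix twice with 100 µl of fresh washed resin for 30 minutes, keeping the liquid.
3. Digest with proteinase K and SDS before extracting, because the genome's covalently attached VP1 can drag it into a phenol interphase. Omit carrier RNA.
4. Denature with tagged random primers at 95°C for five minutes, snap-cool, make double-stranded cDNA and amplify for 25 to 30 cycles.
5. Tagment, sequence about 200,000 read pairs each, and assemble de novo so that divergent segments aren't missed.

Large host RNA can get past the resin, so map the pilot reads to host as well as virus. If ribosomal reads leave coverage thin, add RNase H depletion with host rRNA probes before step 4. It costs extra, and with a 6 kb genome you may not need it.

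Random priming often misses the extreme ends, so reserve about $400 for gap filling and RACE on representative isolates. If all 40 need exact termini, pilot adapter ligation to the 3′ ends instead.

For weak isolates, repassage or use RT-PCR with primers designed from your new assemblies. I would skip the ultracentrifuge, as 40 small samples mean many spins and easily lost pellets.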